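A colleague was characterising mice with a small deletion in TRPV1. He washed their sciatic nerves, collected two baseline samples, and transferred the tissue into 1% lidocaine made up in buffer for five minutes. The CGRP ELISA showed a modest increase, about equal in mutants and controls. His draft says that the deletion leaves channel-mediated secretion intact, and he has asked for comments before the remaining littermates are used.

The draft would clear a mutation that may have disabled the channel entirely. A 1% solution is about 37 mM, and already at 30 mM even nerves lacking both TRPV1 and TRPA1 resemble wild type. Normal output sinks while a separate secretory route, partly reliant on intracellular calcium stores, lifts the knockouts. The channels may still contribute, but this comparison cannot reveal their loss.

I recommend withdrawing the sentence and testing fresh nerves at 10 mM, where an inactive TRPV1 should leave less than a tenth of the control response. The exposed nerves should not be reused, as they may be desensitised or damaged.

For 50 mL, weigh 144.5 mg of lidocaine hydrochloride monohydrate into carbogen-gassed synthetic interstitial fluid with 1.5 mM calcium, and verify pH 7.4. After a half-hour wash at 32°C, run the two baselines, stimulus and washout for five minutes apiece. Apply a Mann–Whitney test to the increases over the second baseline.

The concentration at which specificity fails has not been located, so any intermediate dose would need checking in double knockouts.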